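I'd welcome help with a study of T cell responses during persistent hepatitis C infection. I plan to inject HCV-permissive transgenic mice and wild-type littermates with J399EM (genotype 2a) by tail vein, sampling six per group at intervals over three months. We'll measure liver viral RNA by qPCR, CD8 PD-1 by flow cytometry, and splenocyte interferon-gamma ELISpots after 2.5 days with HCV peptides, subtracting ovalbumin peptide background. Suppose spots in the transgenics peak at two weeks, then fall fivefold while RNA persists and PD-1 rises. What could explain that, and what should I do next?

The leading explanation is T cell exhaustion, and the next step is to test whether PD-1 blockade restores the response.

Some contraction after a two-week peak is normal, but falling interferon-gamma output with rising PD-1 while virus persists fits chronic antigen stimulation. Could this be peculiar to J399EM? Other strains might differ in magnitude or timing, but that only affects how widely you generalise. Every timepoint uses the same clone, so the decline remains a real feature of this infection.

Stain spleen and liver with HCV peptide–MHC multimers alongside PD-1 and TIM-3, and measure interferon-gamma, TNF and CD107a after restimulation. Specific cells that remain but respond poorly would indicate exhaustion, whereas fewer splenic cells with functional ones in the liver would indicate redistribution. Compare with the wild types, which should clear the inoculum and lose their PD-1 elevation.

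Then treat persistently infected transgenics with anti-PD-1 or an isotype control. Recovered spots and lower liver RNA would show that this pathway helps sustain the infection.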